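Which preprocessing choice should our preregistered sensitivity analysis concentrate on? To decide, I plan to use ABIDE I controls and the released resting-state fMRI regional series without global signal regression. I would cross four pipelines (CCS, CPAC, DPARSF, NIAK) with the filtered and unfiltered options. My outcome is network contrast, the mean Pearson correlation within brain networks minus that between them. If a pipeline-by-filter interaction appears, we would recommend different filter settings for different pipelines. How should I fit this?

Most people would put all eight conditions into a repeated-measures model. Here, two of them are the same data. In these ABIDE I series, NIAK's "filtered" files are not band-passed and equal its unfiltered files, while the other three pipelines really do filter. NIAK's filter effect is therefore exactly zero, which dilutes the average effect and creates a spurious interaction. Your recommendation would rest on duplicates.

1. Fix one atlas. For a few subjects, subtract each pipeline's unfiltered series from its filtered series. A maximum absolute difference of zero means the option changed nothing.

2. Plot power spectra using each site's repetition time, because identical files could be both filtered or both unfiltered. A 0.01–0.1 Hz filter leaves a sharp drop above 0.1 Hz. Mostly slow signal proves nothing, and drift removal alone suppresses the lowest frequencies.

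3. Trust the label where only the filtered variant shows that drop. For NIAK, confirm the duplication across your subjects.

4. Fit pipeline, filter and their interaction, accounting for subject, then refit without NIAK. Base your filtering conclusions on the refit.

5. Compare all four pipelines on unfiltered series, and measure the gaps before and after this matching. If you need filtered data from all four, first try applying one filter yourself to every unfiltered series.

Expect NIAK to remain far from the rest. Filtering raises contrast only slightly in these data, and with everything unfiltered NIAK stays near zero, against roughly 0.05–0.25 for the others, depending on atlas. What causes that gap is unsettled. To investigate, check region ordering and alignment, then vary nuisance regression, high-motion frame removal, slice timing, intensity normalization and registration one at a time.

Among CCS, CPAC and DPARSF, filtering matters about as much as pipeline choice in some networks. Preregister both factors, using the three-pipeline refit to set your priorities.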